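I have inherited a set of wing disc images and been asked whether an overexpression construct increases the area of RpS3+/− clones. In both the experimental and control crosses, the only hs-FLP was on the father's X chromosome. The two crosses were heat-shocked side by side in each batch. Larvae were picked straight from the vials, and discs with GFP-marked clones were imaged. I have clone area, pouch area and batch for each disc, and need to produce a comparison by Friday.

My worry with Minute coverage would normally be a mixture of sexes, since males have much less of it and a surplus of females can imitate rescue. Here, though, FLP came only on the paternal X, which goes to daughters. Sons could not make clones, so every imaged disc is female and there is no sex ratio to correct. I will divide clone area by pouch area, compare construct with control while allowing for batch, and report the difference with its confidence interval as a result in females.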